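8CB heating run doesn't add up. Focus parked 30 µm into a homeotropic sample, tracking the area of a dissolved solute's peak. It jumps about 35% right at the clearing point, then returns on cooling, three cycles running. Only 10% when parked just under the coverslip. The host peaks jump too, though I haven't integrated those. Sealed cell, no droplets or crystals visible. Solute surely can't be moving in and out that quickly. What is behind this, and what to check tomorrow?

This is almost certainly a change in optics and molecular orientation, with the concentration staying put. The host jumping too is the giveaway.

The depth dependence points to optics as the larger part. Clearing changes the refractive index, which shifts and reshapes the focus even with the stage parked. In the nematic, director fluctuations scatter light, and birefringence blurs the focus even in a homeotropic sample, because a high NA objective sends rays in obliquely. Both losses grow with depth and vanish on clearing. The 10% near the coverslip may be partly optical and partly orientation: molecules standing along the beam couple weakly to its field, and randomising them strengthens their long-axis modes.

Start by integrating the host peaks you already have. Divide the solute area in each spectrum by a polarisation-insensitive host band, which shares the same sampled volume. Try 625 cm⁻¹, which serves in 5CB but needs checking in 8CB. If the jump vanishes, it was optical, and a remaining step that is equal at both depths suggests solute orientation. Don't normalise to the nitrile near 2226 or the ring stretch near 1606 cm⁻¹, since their strong orientation dependence could create a false step. For those, divide the isotropic/nematic ratio at depth by the same ratio near the surface, which largely cancels orientation. If host and solute give about the same factor, the extra jump is optical.

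Tomorrow, rotate the laser polarisation on an untwisted planar 8CB cell: 625 should stay constant while 1606 oscillates. Then take spectra at 5, 10, 20 and 30 µm, about 2 °C either side of clearing. Find the coverslip again at each temperature to exclude focus drift, and keep the power low to avoid local clearing. Plot the raw and normalised jumps against depth, then repeat with a wider pinhole or lower NA, which should shrink the part caused by blurring. Check between crossed polars that the cell returns to uniformly dark on cooling, as tilted domains would add to the losses.

Real partitioning is only worth pursuing if the solute behaves differently from the host with depth, or keeps drifting at fixed temperature. If you need concentrations, use solute/host ratios in the isotropic phase, or calibrate with known mixtures at the same depth and temperature.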